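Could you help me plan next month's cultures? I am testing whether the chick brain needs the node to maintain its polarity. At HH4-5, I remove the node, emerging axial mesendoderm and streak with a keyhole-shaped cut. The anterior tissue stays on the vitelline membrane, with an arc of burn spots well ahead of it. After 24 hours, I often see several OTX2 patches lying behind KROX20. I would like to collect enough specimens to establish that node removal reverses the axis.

Close the slot and confine the whole explant tightly before collecting more. Your distant arc lets the tissue spread, so the separated neural halves can fold independently, collide and protrude backwards into the opening. That alone can put patchy OTX2 behind KROX20.

After cutting, clear yolk and saline from the explant and nearby membrane. Bring the sides into contact with an eyelash knife. Using a soldering iron at about 250°C, burn small spots in the membrane around the entire explant, close to its edge. Confirm contact, record the orientation and incubate for about 24 hours. Expect a healed midline with OTX2 in front.

This remedy rests on example movies and stains, so pilot the burn distance, keep both closure and confinement, and film any remaining reversals. Include tightly confined intact embryos and stage-matched explants that retain the node. Co-stain every explant for CHORDIN and analyse positives separately. Normal order in the negatives would show only that coarse patterning can proceed without the node after excision.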